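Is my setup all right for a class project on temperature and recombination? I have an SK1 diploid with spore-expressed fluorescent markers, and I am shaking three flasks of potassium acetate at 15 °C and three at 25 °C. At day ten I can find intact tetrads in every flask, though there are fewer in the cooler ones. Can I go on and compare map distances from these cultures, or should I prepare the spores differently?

The patterns you will score arise when starved diploid cells undergo meiosis and package the four products in one ascus. Crossovers between the markers change which colours share a spore, so your cultures need to supply enough complete tetrads formed at each assigned temperature.

That supply can collapse in liquid when a strain is near the hottest temperature at which it sporulates. If you were running SK1 at 37 °C, I would suggest acetate plates for every group. Your warmest flasks are at 25 °C, comfortably below that, and at 15 °C you can expect broadly similar yields from liquid and agar. Use the cultures you have.

Count at least 200 cells twice per flask, noting the fraction that are four-spored asci. Divide your target number of tetrads by that fraction to see how many cells to examine. Leave the asci undigested, and check that each marker segregates 2:2, because lost fluorescence can look like recombination. Then calculate a map distance for each flask and compare the temperatures with flasks as replicates.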